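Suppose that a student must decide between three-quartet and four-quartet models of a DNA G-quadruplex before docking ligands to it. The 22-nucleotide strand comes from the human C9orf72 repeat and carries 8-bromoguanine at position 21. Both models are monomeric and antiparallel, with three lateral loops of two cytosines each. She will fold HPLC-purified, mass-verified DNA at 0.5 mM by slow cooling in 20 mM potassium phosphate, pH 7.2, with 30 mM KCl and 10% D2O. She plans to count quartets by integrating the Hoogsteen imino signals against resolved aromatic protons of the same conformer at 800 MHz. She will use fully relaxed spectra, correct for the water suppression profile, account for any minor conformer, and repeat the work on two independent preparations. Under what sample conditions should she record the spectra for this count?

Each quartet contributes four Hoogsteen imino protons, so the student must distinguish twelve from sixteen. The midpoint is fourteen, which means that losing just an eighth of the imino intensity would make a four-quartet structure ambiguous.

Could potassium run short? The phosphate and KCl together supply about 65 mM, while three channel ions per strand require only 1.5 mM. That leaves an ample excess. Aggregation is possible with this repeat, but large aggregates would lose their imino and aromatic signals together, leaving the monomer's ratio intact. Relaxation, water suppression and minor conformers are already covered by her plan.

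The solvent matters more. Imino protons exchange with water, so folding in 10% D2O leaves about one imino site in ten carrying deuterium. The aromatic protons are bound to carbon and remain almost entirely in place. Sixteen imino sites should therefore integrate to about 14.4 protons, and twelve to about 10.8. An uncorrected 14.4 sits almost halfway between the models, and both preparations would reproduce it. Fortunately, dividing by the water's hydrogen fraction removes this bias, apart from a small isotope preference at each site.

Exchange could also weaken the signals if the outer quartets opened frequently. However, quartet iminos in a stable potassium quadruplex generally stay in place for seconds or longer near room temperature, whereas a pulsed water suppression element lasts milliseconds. But could an imino stay in place and still be invisible? It could if its surroundings switched between two states on the microsecond to millisecond timescale. The lateral loops put cytosines directly over the outer quartets, where they may pair. Sharing a proton in such a pair raises the pKa well above the free value of about 4.2, so protonated and neutral pairs might interconvert near pH 7. That risks broadening all four iminos beneath them into the baseline, making sixteen look like twelve in both preparations. Moving the pH until one state dominates should bring them back.

She should therefore fold as planned, then record the same sample at 25 °C across a series from about pH 4.5 to 9, with several points below 6. She should not reanneal between points, and should confirm from the aromatic signals that the fold and conformer ratio persist. The count to use is the one where the imino intensity is fullest, probably on the acidic side, divided by 0.90.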